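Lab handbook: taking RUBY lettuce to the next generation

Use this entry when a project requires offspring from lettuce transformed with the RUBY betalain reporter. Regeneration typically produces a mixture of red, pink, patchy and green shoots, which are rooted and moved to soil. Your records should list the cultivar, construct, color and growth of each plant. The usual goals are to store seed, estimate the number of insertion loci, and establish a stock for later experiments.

The customary practice is to self the reddest plants and expect a thousand seeds each, but these plants are the least dependable parents. With the lettuce ubiquitin cassette they appear largely male sterile, despite strong growth and yellow pollen.

1. Match the construct to the job. For a simple marker, use the Arabidopsis ubiquitin 10 promoter and pea RBCS terminator, because the resulting pink plants usually set seed. Reserve lettuce ubiquitin for strong, stable color. Avoid 35S, which is often silenced.

2. **Allow for only 0–50 selfed seeds per deep red plant.** Some give none, so raise at least double the lines required. Retain patchy plants, which are usually fertile and can produce solid red offspring.

3. **Apply wild-type pollen from the first flower onward.** Red plants can still serve as mothers. Stagger donor sowings so that flowering overlaps, wipe pollen onto the stigmas, and tag the heads for harvest about two weeks later. Let untagged heads self.

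4. Request growing space only after counting filled seed, because even crossed lines yield just tens of progeny.

5. Score each line separately, since insertion numbers differ. For k unlinked loci, expect a pigmented share of 1 − (1/2)^k from crosses and 1 − (1/4)^k from selfing. About 40–50 cross seedlings separate one locus from two. Include pink seedlings among carriers. Log patchy ones apart and genotype greens if they are too numerous, because silencing can hide the transgene.

6. Verify homozygotes through their progeny, since color is not proof. For one harmless insertion, n red selfed offspring will include none with probability (2/3)^n. Strong lines may have to be kept as hemizygotes.

These expectations come from limited material, and the metabolic cost of pigment is an unproven explanation. Check survival and seed set in every new cultivar, particularly crispheads, in which fully red plants may die after transplanting.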